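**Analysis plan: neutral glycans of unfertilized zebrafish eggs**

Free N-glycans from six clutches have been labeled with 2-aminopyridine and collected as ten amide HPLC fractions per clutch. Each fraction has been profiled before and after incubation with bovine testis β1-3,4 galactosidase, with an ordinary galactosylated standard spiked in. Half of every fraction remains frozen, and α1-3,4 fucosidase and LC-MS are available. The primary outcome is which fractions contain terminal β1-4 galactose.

**Interpretation rule.** Unchanged retention will never suffice for a negative call, even after fucosidase. Zebrafish Lewis x antennae can bear an additional β1-4 galactose on their galactose. This cap resists the bovine enzyme and prevents defucosylation, and our spike does not test for it.

**Measurements.**

1. We will determine compositions by LC-MS and flag hexoses exceeding three core mannoses plus one galactose per antenna, allowing that extra mannose or different branching could explain them.
2. Resistant peaks will receive fucosidase and then galactosidase, beside inactive-enzyme controls. Successive losses of 146 and 162 Da will support uncapped antennae.
3. Survivors and partial products will undergo MS/MS. A Hex2HexNAc1dHex1 antenna fragment will support a cap without proving its linkage.
4. Linkage will be assigned with a β1-4-specific galactosidase that we have verified on a known capped glycan, or by methylation analysis and NMR.

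**Outcome categories.** "Present" will require linkage-specific digestion or structural evidence. "Absent" will require exclusion in every peak by composition, structure, or digests validated on capped and fucosylated antennae. All other fractions will be reported as "resistant, unresolved."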